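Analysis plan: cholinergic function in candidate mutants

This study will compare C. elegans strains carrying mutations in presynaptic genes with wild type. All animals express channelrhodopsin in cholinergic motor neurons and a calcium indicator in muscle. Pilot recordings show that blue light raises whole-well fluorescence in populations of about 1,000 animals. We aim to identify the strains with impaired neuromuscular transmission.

The primary outcome will be the decline of the signal under prolonged stimulation. Peak height is unsuitable on its own because severe vesicle-loading or priming defects can leave it intact, probably through increased muscle excitability.

1. We will record a baseline followed by 120 seconds of blue light, in at least three independent replicates.
2. We will remove the blue-light offset and verify that animals raised without retinal do not respond.
3. Each well will be scaled to its own maximum, N(t) = ΔF(t)/ΔF(peak).
4. Mutant minus wild-type N(t) will be plotted, with fatigue expected as negative values beyond roughly 20–25 seconds.
5. Strains will be compared on mean N(t) over 90–120 seconds, with lower values indicating more fatigue. Any adjustment of that window will use pilot controls and precede the main analysis.

Peak height and latency will also be reported, since the index misses purely amplitude changes and can flatter weak or delayed responses. Because the index is unvalidated, we will test it on fresh controls. We will not infer mechanism from trace shape.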